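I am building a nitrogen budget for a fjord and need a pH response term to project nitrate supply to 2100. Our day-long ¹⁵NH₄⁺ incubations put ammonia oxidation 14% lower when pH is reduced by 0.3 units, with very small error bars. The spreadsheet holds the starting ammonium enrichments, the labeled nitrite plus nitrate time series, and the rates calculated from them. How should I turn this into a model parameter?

Most modelers would multiply oxidation by 0.86, but that could build in an effect that does not exist. Regenerated ammonium dilutes the tracer, and faster dilution at low pH can mimic a 14% decline, however small the error bars.

First obtain ammonium's ¹⁵N fraction over time in both treatments, from archived samples or new incubations. Recalculate each rate as the labeled product slope divided by the time-averaged fraction. Alternatively, test the decline with parallel ¹⁵NO₂⁻ dilution incubations. Fit a pH term only if the effect holds. Meanwhile, run projections with and without it.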